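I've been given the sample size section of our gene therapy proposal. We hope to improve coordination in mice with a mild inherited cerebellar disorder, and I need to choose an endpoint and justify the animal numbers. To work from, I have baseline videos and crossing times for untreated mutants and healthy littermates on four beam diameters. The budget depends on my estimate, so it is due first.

Most people would put the mean crossing times and their spread into a power calculator. But affected mice may crawl at roughly the pace that healthy ones walk. A therapy could then restore walking without changing my endpoint.

So I'll first score every baseline trial from coded videos. Paws on top with the belly lifted counts as a walk, dragging or clasping as a crawl, and any fall, jump or rescue as a failure. For each mouse and diameter, I'll divide walks by total attempts, then set that beside times and slips for each style. The useful beam could be an intermediate one or just the narrowest.

If walking separates the genotypes, my endpoint will be the proportion of mice walking most trials. I'll calculate the mice needed to detect a plausible partial recovery with Fisher's exact test, setting alpha at 0.05 divided by the number of diameters.

Experience differs between laboratories, and some crawling lines are also slow. Before committing, I'll compare our crawled and walked times beam by beam. If all our mice walk, slips and times are the better candidates.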